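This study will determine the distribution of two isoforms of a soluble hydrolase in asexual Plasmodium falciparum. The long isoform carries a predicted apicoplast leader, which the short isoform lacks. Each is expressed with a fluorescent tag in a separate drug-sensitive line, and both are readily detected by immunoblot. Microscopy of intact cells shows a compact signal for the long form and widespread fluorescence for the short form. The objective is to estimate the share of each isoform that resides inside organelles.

The primary estimate will come from parasites treated with 1 µM KAE609 for 2 h before saponin extraction, with matched vehicle and 100 nM samples. The drug makes the parasite plasma membrane sensitive to saponin, but release varies among proteins. A dose chosen from growth inhibition, or accepted because aldolase disappears, can be ten to a hundred times too low and cause cytosolic hydrolase to be scored as organellar.

**Eligible material.** Cultures will be synchronized, maintained in normal-sodium medium and used about 30–34 h after invasion, because rings and low-sodium-adapted parasites cannot be assumed to respond. Each saponin lot must release aldolase from treated trophozoites and spare vehicle controls.

**Processing.** Aliquots of approximately ten million infected cells will receive saponin to 0.05% without drug washout. Pellets will be washed twice in PBS, solubilized in 2% SDS and loaded at equal parasite equivalents. Blots will be probed for the tag, aldolase, EXP2 and soluble luminal markers.

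**Acceptance.** Aldolase must be lost while EXP2 and the luminal markers remain. Persistent aldolase will prompt a review of stage and saponin before any dose escalation. A leaderless cytosolic control, for which the short isoform is the candidate, must also be released completely.

**Calculation.** Retention will equal (tag/EXP2 in the treated pellet) ÷ (tag/EXP2 in the vehicle pellet). No aldolase correction will be applied, since it cannot account for protein-specific leakage. Complete loss will support a cytosolic assignment, and signal remaining at 1 µM will suggest an organellar or membrane-associated pool. If retention declines between doses, percentages will be withheld until additional concentrations establish a plateau.

**Localization.** Unfixed, extracted parasites will be imaged on poly-lysine within about 15 minutes, together with organelle markers. Mitochondrial and apicoplast fluorescence can withstand this treatment, and organelle identity will rest on these images.

**Limitations.** Support for 1 µM is confined to tagged forms of one enzyme, and the lowest adequate dose is unknown. The leaderless control and dose series will test its suitability for this hydrolase.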